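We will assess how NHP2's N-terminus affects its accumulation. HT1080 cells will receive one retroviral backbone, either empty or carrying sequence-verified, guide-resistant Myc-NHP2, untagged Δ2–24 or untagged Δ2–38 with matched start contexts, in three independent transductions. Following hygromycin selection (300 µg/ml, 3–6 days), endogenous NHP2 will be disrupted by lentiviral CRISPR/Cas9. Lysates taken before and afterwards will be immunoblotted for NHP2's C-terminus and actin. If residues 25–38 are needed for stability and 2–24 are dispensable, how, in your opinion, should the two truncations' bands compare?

An immunoblot reports accumulation, so a faint Δ2–38 band could in principle reflect poor transcription as well as rapid degradation. For that to explain the difference here, removing just 42 more coding nucleotides would have to sharply reduce the mRNA from an otherwise identical vector. That is unlikely. The truncations share a promoter, untranslated regions and start context, both are sequence-verified, and an in-frame deletion creates no premature stop. Selection enriches for active proviruses, while three independent pools average out integration effects. Protein stability is the reasonable reading of a large, consistent difference.

If the hypothesis is right, Δ2–24 should give a clear band at roughly 15 kDa, below endogenous NHP2 at about 17 kDa, with an intensity broadly comparable to Myc-NHP2. The Δ2–38 band, expected at roughly 13 kDa, should be much fainter or undetectable relative to actin. Both proteins retain the C-terminal epitope, so their intensities can be compared directly, and the empty-vector lane will identify background bands.

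This contrast should appear both before and after CRISPR disruption. As endogenous NHP2 declines, Δ2–24 may strengthen because it faces less competition for stabilising partners, whereas Δ2–38 should remain weak. Seeing that pattern in all three transductions would support the conclusion that residues 2–24 are dispensable for accumulation and that residues 25–38 are needed to keep the protein stable.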